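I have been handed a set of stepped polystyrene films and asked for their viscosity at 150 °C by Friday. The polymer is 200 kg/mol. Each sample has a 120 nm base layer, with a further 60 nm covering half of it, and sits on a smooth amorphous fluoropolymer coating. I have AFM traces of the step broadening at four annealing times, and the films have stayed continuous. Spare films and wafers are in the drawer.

Normally I would fit the no-slip thin-film equation, but that would mistake sliding for low viscosity. Slow levelling suppresses slip compared with dewetting, yet on this coating the slip length b still plateaus near 300–350 nm above roughly 100 kg/mol. Its scale is monomer size times monomers between entanglements: b* = aNe/n = 0.3 nm × 517/0.45, where n counts adsorbed chains per chain cross-section. Allowing a few tens of nanometres would only suit short chains.

My base plus half the step gives h₀ = 150 nm. With b near 330 nm, the speed-up is F ≈ 1 + 3b/h₀ ≈ 7.6, so I would report a viscosity seven or eight times too low.

A good-looking fit would not warn me. I will anneal identical films on bare silicon and fluoropolymer together, and fit the silicon with b = 0 for v, the surface tension divided by viscosity. That gives my answer. Holding v and the thicknesses fixed, I will then fit only b on the fluoropolymer using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], and check that the traces collapse against x/t^(1/4).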